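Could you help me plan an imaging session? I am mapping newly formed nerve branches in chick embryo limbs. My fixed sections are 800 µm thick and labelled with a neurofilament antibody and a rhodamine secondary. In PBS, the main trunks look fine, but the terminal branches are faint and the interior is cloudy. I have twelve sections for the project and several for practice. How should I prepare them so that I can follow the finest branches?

Most people would clear these in RIMS, but its 80-88% w/v iohexol (Histodenz) dims rhodamine and other xanthene dyes. Your trunks would probably stay visible, while the terminals could disappear. Because the loss increases with iohexol concentration, the most useful change is to lower it and restore the refractive index with other ingredients. Swapping in another iodinated contrast agent or adding antifade is unlikely to solve this. I would start with OPTIClear, which reaches an index of 1.47-1.48 with only 32% iohexol.

1. Stir 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol into a little water until dissolved. Bring the pH to 7-8 with hydrochloric acid and the volume to 10 mL.
2. Wash your practice sections and record identifiable branches near the surface in PBS.
3. Immerse some in at least three times their volume of OPTIClear, shaking gently at 37 °C. Six hours is usually enough. Equilibrate the others in RIMS.
4. Mount each in its own incubation liquid and promptly record the same branches with identical settings.
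5. Calculate retention as (branch intensity minus background in medium) divided by (branch intensity minus background in PBS). Stay near the surface, because better transparency can hide dimming farther down.
6. Compare signal with background at the deepest plane you need, and repeat after the delay you expect before imaging.
7. Prepare all twelve sections in the brightest medium that reaches that plane, with equal immersion times.
8. Store them in PBS afterwards, as signal declines during long stays in the medium.

Expect some dimming even with OPTIClear. Its support comes largely from dye tests and human brain, so the practice sections matter for chick limb. For future staining, consider a non-xanthene dye such as Alexa Fluor 647, which also avoids much autofluorescence.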